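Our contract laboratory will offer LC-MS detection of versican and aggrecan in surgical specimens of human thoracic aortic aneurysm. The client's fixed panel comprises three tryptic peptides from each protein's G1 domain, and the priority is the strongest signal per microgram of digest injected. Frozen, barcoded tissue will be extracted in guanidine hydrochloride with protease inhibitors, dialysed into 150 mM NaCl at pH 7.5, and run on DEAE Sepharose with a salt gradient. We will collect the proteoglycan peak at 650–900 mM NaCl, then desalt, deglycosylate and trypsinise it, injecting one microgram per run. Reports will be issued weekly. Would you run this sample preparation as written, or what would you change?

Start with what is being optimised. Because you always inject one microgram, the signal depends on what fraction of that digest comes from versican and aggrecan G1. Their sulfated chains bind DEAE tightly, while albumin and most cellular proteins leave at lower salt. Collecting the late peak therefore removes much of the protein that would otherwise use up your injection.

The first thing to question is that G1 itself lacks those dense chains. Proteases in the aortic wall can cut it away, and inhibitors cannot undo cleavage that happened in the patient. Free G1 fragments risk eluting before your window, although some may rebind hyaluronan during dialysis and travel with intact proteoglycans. So far, nothing establishes that the column removes background more thoroughly than it removes your target. Rebinding to hyaluronan cannot be counted on to rescue the fragments, since hyaluronan is unsulfated and need not elute late. Meanwhile biglycan and decorin carry sulfated chains of their own and will compete for the same microgram. How much G1 is still attached to its chains in a diseased, heavily remodelled wall? If it is a small share, you could enrich proteoglycans while depleting everything on the panel.

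You could not settle that balance on paper. Experimental findings in aneurysmal aorta suggest that the small proteoglycans tend to gain in the late peak, and the carboxy-terminal G3 domains may too, but versican and aggrecan G1 tend to fall below their levels in the extract. The evidence is limited, and the loss for your particular peptides is unknown.

Drop the fractionation and take the whole dialysed extract through desalting, deglycosylation and trypsin, as this is likely to give stronger G1 signal per microgram. Check that once by splitting your first few specimens and injecting one microgram from each preparation.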